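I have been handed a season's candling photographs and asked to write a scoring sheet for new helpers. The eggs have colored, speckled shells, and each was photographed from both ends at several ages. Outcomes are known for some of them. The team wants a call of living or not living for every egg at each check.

My instinct is to ask for vessels, but these shells could hide them, and blood rings too. Helpers would end up writing off living embryos.

I'll lead with the air cell at the blunt end, since its outline loses definition as dead contents decay. Crisp will mean probably alive, fuzzy will mean probably not, and bad pictures will be marked unreadable. For close calls, a well-edged or uniformly dark shadow at the pointed end favors life, though size alone won't help.

Young living eggs can look fuzzy too, so I need the hatched eggs to show me when the outline becomes trustworthy. I'll match reference pictures by age. To separate infertility from death, I'll look back for an early, growing shadow.

The evidence covers only one species at one facility, and this cue hasn't been tested alone. I'll therefore pilot the sheet blind on fresh images, checking agreement and each helper's success on living and dead embryos separately. Nothing gets thrown out until someone experienced has candled it again.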